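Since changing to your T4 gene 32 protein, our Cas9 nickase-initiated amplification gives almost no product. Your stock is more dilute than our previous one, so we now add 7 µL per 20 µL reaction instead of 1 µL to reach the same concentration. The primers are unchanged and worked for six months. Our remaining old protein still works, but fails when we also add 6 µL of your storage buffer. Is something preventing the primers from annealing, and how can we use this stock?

Your control shows that the storage buffer is inhibiting the reaction, probably by affecting the enzymes more than primer annealing. If the stock contains 50% glycerol, 7 µL adds 17.5%, along with extra salt.

1. Exchange the protein into reaction buffer and concentrate it about sevenfold in a 10 kDa centrifugal filter. Recheck the concentration, and prepare only a few days' supply, kept at 4 °C.
2. For today, try 2, 3 and 4 µL, reducing other added salt accordingly.
3. To identify the inhibitor, add equivalent glycerol and salt separately to reactions containing your old protein.

If the exchanged protein still fails alongside a working old-protein control, request a concentrated replacement lot.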